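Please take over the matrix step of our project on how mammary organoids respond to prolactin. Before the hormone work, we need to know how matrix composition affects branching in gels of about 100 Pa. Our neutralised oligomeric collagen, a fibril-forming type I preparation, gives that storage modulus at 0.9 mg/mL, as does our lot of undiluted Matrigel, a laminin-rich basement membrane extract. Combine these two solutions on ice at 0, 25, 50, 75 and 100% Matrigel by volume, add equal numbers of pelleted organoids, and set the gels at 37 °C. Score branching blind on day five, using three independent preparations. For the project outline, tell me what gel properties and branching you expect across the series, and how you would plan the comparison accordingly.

Because both starting gels measure 100 Pa, the series looks like a way to vary composition at constant stiffness. That holds only if their moduli average on mixing, and only the endpoints have been measured.

Each solution actually dilutes the other. The midpoint contains 0.45 mg/mL collagen and half-strength Matrigel, which assemble into different networks. From general gel behaviour, both should stiffen roughly with the square of concentration, or more steeply. Adding independent contributions on that basis gives about 100, 63, 50, 63 and 100 Pa across your series. At 75% Matrigel, collagen is only about 0.23 mg/mL and may barely form a connected network.

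Could interactions make up the deficit? Matrigel can brace collagen fibrils, and composites can be stiffer than their parts. However, that reinforcement would have to offset the dilution at all three ratios, and Matrigel can also alter fibril assembly. I think softer mixtures are distinctly more likely, although my numbers are only illustrative. Premature gelation is less worrying because you mix on ice, and liquid carried over with the pellets should affect all conditions similarly.

For branching, I am drawing on known mammary organoid behaviour. Given a suitable growth factor, Matrigel favours rounded buds, collagen favours protrusive or invasive growth, and mixtures often support elongated branches. I tentatively expect the most organised branching at 25 to 50% Matrigel. That peak would sit close to the predicted stiffness minimum, so you could not assign it to composition, however carefully we blind and replicate. Very weak gels might also let organoids sink and spread on the plastic.

For the outline, I would state that the mixtures will probably be softer than either endpoint, perhaps by half or more. Before using organoids, I will measure all five formulations by rheometry after setting at 37 °C. Where they miss the target, I will adjust collagen using a more concentrated stock until they measure about 100 Pa, then run your branching comparison in those matched gels, labelled by the final concentration of each component.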